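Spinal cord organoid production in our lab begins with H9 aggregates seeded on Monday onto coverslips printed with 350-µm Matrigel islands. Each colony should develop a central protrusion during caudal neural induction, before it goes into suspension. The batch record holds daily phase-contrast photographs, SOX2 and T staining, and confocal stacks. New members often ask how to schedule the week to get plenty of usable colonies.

Most people would let every island grow into a neat, complete disc first. Those discs mostly swell into domes, so follow this schedule instead.

1. Feed on Tuesday morning and examine the islands that afternoon. Most should be at least about half covered and still show bare Matrigel, because this is the stage that reliably gives protrusions.
2. If they are already full, start again with fewer cells, as continuing will yield few protrusions.
3. As soon as coverage is right, add 10 µM SB431542 and 3 µM CHIR99021. Renew daily for three days, since center and edge separate on day two and upward growth follows on day three.
4. Look for a localized bell or ring above a flat base in confocal side views. Record markers separately, because even overgrown colonies usually have SOX2 inside and T at the rim.
5. Lift protruding colonies gently without enzymes to keep them intact. Grow them singly in low-attachment wells with 20 ng/mL bFGF for six days.

The best coverage is not precisely known, so compare roughly 50%, 70%, 90% and full islands when adopting a line.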